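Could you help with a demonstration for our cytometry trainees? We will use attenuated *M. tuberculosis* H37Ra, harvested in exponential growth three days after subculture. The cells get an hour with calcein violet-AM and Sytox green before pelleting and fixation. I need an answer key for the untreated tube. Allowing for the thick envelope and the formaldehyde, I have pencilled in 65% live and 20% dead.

Change the key to about 90–95% calcein-only and 0–5% Sytox-only. Your allowances should be unnecessary, because the dye gets through the envelope and both signals persist after fixing. A value of 65% better describes a culture over a week old, with many double-positive cells.

Have the trainees outline the full live population in the dual-stained, untreated sample to set its Sytox limit. A limit borrowed from unstained cells can exclude healthy ones. Rehearse once with fresh and heat-killed cells, since these ranges were established in H37Rv and remain unconfirmed for H37Ra.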